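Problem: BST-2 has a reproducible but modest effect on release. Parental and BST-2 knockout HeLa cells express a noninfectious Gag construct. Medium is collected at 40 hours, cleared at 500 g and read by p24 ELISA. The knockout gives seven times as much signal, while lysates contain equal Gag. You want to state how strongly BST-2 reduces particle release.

Possible cause: Most p24 in the parental medium may be free antigen, which tethering need not retain. Sevenfold in medium can then mean a few tens of fold in particles. Equal expression and good replicates do not exclude this. It is not seen in every lab, so check your cells.

Remedy: Reserve some cleared medium, then centrifuge equal volumes for three hours at 23,000 g. Measure p24 amounts in the input, pellet and leftover liquid. The last two should sum to the first, as a lost pellet inflates restriction. For each line, calculate f = pellet / input. Report the pellet ratio, which here equals 7 × f(knockout) / f(parental). If the fractions are similar, sevenfold is adequate.

Verification: Immunoblot serial dilutions of the knockout pellet to find which matches the parental band. Look for processing differences, since many kits underdetect uncleaved Gag.

If no medium remains: Report a sevenfold change in supernatant antigen, adding that the particle effect is probably at least that large. Do not quote a percentage retained.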